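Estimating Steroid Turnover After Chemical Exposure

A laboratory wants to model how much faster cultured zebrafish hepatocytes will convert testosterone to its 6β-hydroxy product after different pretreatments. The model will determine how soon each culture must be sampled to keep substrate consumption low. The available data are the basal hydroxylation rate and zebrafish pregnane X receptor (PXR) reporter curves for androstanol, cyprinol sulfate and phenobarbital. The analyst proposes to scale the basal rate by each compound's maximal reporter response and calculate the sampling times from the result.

A reporter curve roughly locates the concentrations that induce hepatocyte enzymes, but its height does not reliably predict how much activity results. Androstanol exceeds phenobarbital in the reporter, yet millimolar phenobarbital can give about twice as much 6β-hydroxylation, despite the lack of a constitutive androstane receptor in fish. Cyprinol sulfate may add very little. The proposed model could therefore assign the longest incubation to the fastest culture.

The rates must come from the hepatocytes themselves.

1. Design concentration series around the reporter midpoints. Androstanol needs tens of micromolar, whereas phenobarbital should extend to about 3 mM. Treat for 48 hours alongside vehicle controls and verify viability.

2. Measure initial rates of 6β-hydroxylation at the intended testosterone concentration, keeping other products separate.

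3. Fit v = v0 + (vmax − v0) × C^n/(EC50^n + C^n). Here v0 is basal activity, vmax is maximally induced activity, C is inducer concentration, EC50 is the midpoint and n is the slope.

4. Calculate v for each planned pretreatment. The time for this reaction to consume a small fraction f of the substrate is t = fS/(vP), with S in picomoles, v in pmol/min/mg and P in milligrams of protein. Doubling v halves the time. Other routes also consume testosterone, so treat t as an upper limit.

5. Investigate weak induction by a strong agonist by replenishing it or measuring its loss from the medium. Rapid clearance of steroids and bile salts is a possible, untested cause. If replenishment matters, fit the model under the dosing schedule actually used.

6. Before extending the model, check a second substrate such as flurbiprofen, which may rank inducers differently. Also measure ethoxyresorufin O-deethylase, since induction of both activities at matching potency suggests the aryl hydrocarbon receptor.

The expected ratios have limited support. They should be verified locally and should not be carried over to whole fish.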